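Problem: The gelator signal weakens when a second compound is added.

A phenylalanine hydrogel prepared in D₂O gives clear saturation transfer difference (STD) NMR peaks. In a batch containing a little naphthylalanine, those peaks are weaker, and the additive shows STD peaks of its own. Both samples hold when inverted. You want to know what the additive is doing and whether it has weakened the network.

Likely causes: This resembles displacement from a protein, but fibres have no fixed number of sites. Even a bulkier, visibly exchanging additive may join and stiffen them. Slower release and a larger dissolved pool both lower gelator STD, so the drop cannot predict stiffness.

What to do:

1. Prepare an additive-free control at the same phenylalanine concentration.
2. Once intensities plateau, integrate fully relaxed proton spectra against a coaxial standard. For each component, calculate solid fraction = 1 − visible concentration/total concentration.
3. Record carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra, which detect rigid material. Keep the gels wet, because drying precipitates solutes.

Diagnosis: Broad additive CP/MAS peaks together with additive STD support incorporation. If more phenylalanine is also solid, stiffening is plausible. Weak additive STD without CP/MAS peaks suggests surface contact, which may leave stiffness unchanged. With neither signal and more dissolved phenylalanine, expect softening. Sharp peaks matching pure additive, with extra powder diffraction reflections, indicate separate crystals.

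These rules rest on narrow evidence, so confirm by rheology, treating differences near 10% as possible noise.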